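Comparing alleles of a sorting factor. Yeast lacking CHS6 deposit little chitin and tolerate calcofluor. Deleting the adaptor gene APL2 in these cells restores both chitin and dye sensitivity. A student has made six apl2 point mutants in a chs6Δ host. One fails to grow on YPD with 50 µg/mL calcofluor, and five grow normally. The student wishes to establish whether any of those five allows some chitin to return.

Intermediate phenotypes call for a change of medium. Retest the alleles as tenfold dilutions on synthetic complete plates containing 50 µg/mL calcofluor, kept soluble by 70 mM potassium phosphate, pH 7.0. Include chs6Δ and plates lacking dye. Partial suppressors that appear fully resistant on YPD can be inhibited here, possibly because cells make more chitin. Raising the YPD dose to 100 µg/mL is a poor substitute, because sorting defects alone can then cause sensitivity. As few mutants underpin this advice, check it with the weak suppressor chs6Δ apl6Δ, and assay chitin in each candidate.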